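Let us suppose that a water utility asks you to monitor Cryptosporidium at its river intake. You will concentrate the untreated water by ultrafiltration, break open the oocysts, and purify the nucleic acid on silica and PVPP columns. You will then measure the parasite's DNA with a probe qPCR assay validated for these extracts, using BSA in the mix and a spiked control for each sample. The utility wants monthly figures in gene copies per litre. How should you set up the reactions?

You may remember that BSA alone can forfeit several cycles that T4 gene 32 protein would gain. That happens in one-step RT-qPCR for norovirus, in at least one purified water concentrate. Labs get differing results, so for that job you would compare spiked extract with and without 25 ng/µL of the protein.

Now look at our target. It is DNA, and some DNA assays show no such gain. Ours is also validated for these very extracts. Run the BSA mix as written, read the spiked controls as usual, and report the monthly figures.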